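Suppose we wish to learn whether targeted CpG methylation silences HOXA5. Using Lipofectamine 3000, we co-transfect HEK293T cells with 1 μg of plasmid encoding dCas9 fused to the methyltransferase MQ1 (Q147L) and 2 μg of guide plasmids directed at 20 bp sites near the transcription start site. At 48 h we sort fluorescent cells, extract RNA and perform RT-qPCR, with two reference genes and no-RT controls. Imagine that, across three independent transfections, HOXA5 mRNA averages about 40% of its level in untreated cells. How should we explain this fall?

We cannot yet attribute the fall to methylation. A bulky dCas9 fusion bound near a transcription start site can obstruct initiation or early elongation, and that alone can plausibly reduce mRNA by 60%. At 48 h the fusion is still abundant, and untreated cells lack both the obstruction and the methyltransferase, so our comparison cannot separate their effects.

We should repeat the experiment with the same guides and a catalytically inactive MQ1 fusion, include a non-targeting guide control for transfection effects, and confirm methylation by bisulfite sequencing. If the inactive fusion, expressed at a similar level, represses equally well, binding is sufficient. Additional repression by the active fusion would support a contribution from methylation.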